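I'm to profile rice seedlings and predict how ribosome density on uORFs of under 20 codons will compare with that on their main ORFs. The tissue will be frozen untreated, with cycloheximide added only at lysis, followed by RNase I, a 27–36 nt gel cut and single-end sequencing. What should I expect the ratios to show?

Drug-induced pile-up at starts in living cells isn't a concern, since nothing is pretreated. But I'll be judging two regions from one band of a mixed population. If the mixture varies from place to place, that band represents some places better than others.

In Arabidopsis and maize, footprints of about 21–25 nt, apparently from vacant A-sites, can cluster in the opening codons, and cycloheximide doesn't abolish them. My uORFs are nothing but opening codons. I therefore suspect that the ratios will read low and make these uORFs look underused. It is only a suspicion in rice, especially as labs get mixed results even in those species.

Since the planned cut would throw away the short class, I'll take about 20–38 nt. I'll establish rice's own size classes from read ends at stop codons, test the short reads for periodicity, and calculate ratios with and without them. If the bias is present, including them should raise the ratios, though perhaps not by much.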